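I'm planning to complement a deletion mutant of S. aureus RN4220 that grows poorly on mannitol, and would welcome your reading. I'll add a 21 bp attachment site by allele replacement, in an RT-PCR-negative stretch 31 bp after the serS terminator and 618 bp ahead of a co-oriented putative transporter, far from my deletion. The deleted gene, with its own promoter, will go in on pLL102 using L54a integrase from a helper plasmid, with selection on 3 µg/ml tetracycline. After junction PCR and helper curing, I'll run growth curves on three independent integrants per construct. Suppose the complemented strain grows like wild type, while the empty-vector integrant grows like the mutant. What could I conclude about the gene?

The inference depends on whether anything besides the supplied gene could restore growth. One candidate is disturbance of the neighbours. The 21 bp site lies beyond the serS terminator and 618 bp ahead of the transporter, whereas bacterial promoters usually sit within roughly 100–200 bp of their genes. Both are probably spared. Integration adds several kilobases and could send transcription towards the transporter, but the empty-vector strain carries the same site, backbone and marker and still grows like the mutant. Those shared changes therefore cannot explain the rescue.

Read-through from the insert's own promoter is not shared with that control. To mislead, however, it would have to reach the transporter, and that unrelated protein would have to replace the missing function almost completely. This is far less likely than the gene correcting its own deletion.

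Dosage and stability also look sound. The integrant has about one copy per chromosome, with position changing dosage by roughly twofold at most, compared with tens of copies for many plasmids. A growth curve spans only about seven to ten generations, and excision after helper curing should be rare. Any loss would weaken rescue rather than create it.

The result would show that loss of this gene causes the poor growth on mannitol, and that one ectopic copy under its own promoter suffices to restore it in RN4220. Polarity of the deletion or a secondary mutation would be effectively excluded as the cause. Whether the product acts in uptake, catabolism or regulation would remain a separate question.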